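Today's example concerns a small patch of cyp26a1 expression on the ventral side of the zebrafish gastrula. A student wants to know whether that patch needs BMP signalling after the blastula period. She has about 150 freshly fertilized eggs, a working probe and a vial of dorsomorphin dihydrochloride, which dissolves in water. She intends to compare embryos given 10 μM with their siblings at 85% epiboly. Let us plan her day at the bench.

Her most important decision is to take the chorions off before dosing. Leaving them on feels safer for the embryos, but dorsalization under these conditions is then reported to be much weaker. She might see the patch survive and wrongly decide that it has no need for BMP.

Ahead of time, she makes a 10 mM aqueous stock and freezes aliquots at −80°C. She lines her dishes with 1% agarose in E3, because bare embryos rip on plastic, and pours it thin so that it dilutes the drug very little.

Three hours after fertilization, both groups go into 0.5 mg/mL pronase. She swirls gently and watches. When the first chorions crumple, she washes three times with E3. From here on, the embryos stay below the surface and travel in a wide, fire-polished glass pipette. She prepares extras to cover breakages.

At sphere to dome, around 4 to 4.3 hours, she moves about thirty, with as little liquid as possible, into 5 mL of E3 containing 5 μL of stock. The control dish gets 5 μL of water. They develop in darkness at 28°C to 85% epiboly, when she fixes them in 4% paraformaldehyde overnight at 4°C. She then washes them and stores them in methanol.

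What should staining show? The ventral patch should be gone. She must score it separately, since the margin and anterior neurectoderm also express the gene. Overall dorsalization should be moderate, and a few siblings left growing should be elongated at early somite stages and have tail defects the next day.

I should add that the chorion effect is one laboratory's qualitative finding for this salt, dose and stage, and restricted entry is only the likely reason. She can check it by also giving drug or water to intact embryos from that clutch and comparing how often and how severely they are dorsalized.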